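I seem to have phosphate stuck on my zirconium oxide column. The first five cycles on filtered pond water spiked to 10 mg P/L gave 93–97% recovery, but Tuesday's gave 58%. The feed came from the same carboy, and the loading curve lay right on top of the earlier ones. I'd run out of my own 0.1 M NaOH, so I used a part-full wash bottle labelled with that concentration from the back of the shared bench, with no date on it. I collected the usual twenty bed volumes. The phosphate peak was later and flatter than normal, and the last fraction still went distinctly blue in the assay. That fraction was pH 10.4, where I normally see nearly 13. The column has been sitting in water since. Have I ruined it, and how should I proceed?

Your column is very probably fine, and the wash bottle is the likely culprit. A 0.1 M NaOH solution should be near pH 13, whereas 10.4 means several hundred times less hydroxide, too little to strip phosphate efficiently. Old NaOH in a part-full bottle absorbs CO2 and becomes carbonate and bicarbonate, which buffer right around that pH. It could also have been diluted or mislabelled. The normal loading curve and the late, tailing peak both fit a weak eluent, and a few days in water should have done no harm.

The quickest check is to measure the pH of what's left in the bottle. A reading well below 13 settles it. Either way, make fresh 0.1 M NaOH at 4.0 g/L in freshly deionised or boiled and cooled water, and strip the column before loading it again. Collect the water it has been standing in, then run twenty bed volumes at your usual rate. Continue until the outlet is near pH 13 and the assay is back to blank, neutralising the aliquots so that the alkali doesn't upset the colour. Added to Tuesday's 58%, another 35 to 39% of that load would bring you back to your usual recovery.

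If it comes up short, stop the flow and leave the bed in NaOH for a few hours or overnight, then elute again, going to 0.5 M if your hardware and any binder allow it. Should phosphate still be missing, calcium from the pond water may have trapped some as a precipitate. Rinse with water, pass a few bed volumes of 0.01 M HCl, rinse again and repeat the NaOH, assaying the acid wash as well. I doubt you'll need that step.

Afterwards, recondition as usual and run one standard cycle. A matching loading curve and recovery in the nineties mean you can carry on. Keep the new NaOH in a dated, tightly capped plastic bottle, and flag the old one before someone else uses it.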